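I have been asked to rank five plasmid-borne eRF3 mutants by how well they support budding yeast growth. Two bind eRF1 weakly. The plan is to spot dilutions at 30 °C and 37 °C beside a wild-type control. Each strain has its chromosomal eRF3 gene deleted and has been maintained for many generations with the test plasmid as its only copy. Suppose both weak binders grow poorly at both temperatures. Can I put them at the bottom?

I should rank them straight from the plates, with the weak binders last if they grow worst.

I would hesitate if these cells contained a temperature-sensitive eRF3. In that kind of host, a weak binder can look worse than it does after the resident protein is depleted, perhaps because the inactive copy still competes for eRF1. With proteins that self-assemble, a resident copy can also make a defective mutant look healthy. The weak-binder evidence is modest and labs get different results, so there I would check for myself by depletion or deletion.

My strains already have the deletion, though, and each has long been living on the test plasmid alone. There is no resident eRF3 to hinder or help a mutant, and a shutoff strain would have nothing further to remove. Heat sensitivity is covered too, since poor growth at 30 °C cannot be blamed on the warmer plate.

I will spot equal cell numbers from independent isolates, compare each with wild type at the same temperature, and report that ranking.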